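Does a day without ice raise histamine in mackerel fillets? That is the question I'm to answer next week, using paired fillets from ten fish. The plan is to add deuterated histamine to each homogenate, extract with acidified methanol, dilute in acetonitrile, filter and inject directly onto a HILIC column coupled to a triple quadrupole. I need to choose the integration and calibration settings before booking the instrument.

I'll inject a histamine standard first to set one retention window and confirm the quantifier and qualifier transitions. That window will define what I integrate in the fillets.

Histamine does give three separate peaks when it is fully labelled with 1-pyrenesulfonyl chloride and run on C18 in acetonitrile and water. Adding their areas is the starting approach there. Those peaks are labelled products, however, and my extracts go into the instrument without any labelling step. I have no such products to collect.

The work here is routine isotope dilution. I'll plot the ratio of histamine area to deuterated histamine area against concentration, and require sample retention times and ion ratios to match the standards. Blanks will reveal carryover, and spiked mackerel will check accuracy. Any sample above the calibration range will be prepared again at a suitable dilution.

I'll integrate the one histamine peak as usual, convert the results to mg/kg, and compare the iced and uniced fillets within each fish.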